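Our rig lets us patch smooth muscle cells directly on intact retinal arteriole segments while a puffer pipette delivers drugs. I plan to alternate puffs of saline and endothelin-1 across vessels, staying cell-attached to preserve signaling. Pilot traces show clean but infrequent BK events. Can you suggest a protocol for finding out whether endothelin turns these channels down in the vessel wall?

Bring the cells to a high, stable calcium level before you puff. In the vessel wall, just as in isolated cells, endothelin releases calcium that encourages BK opening and can cancel out inhibition. Your pilot traces also offer very few events to suppress.

Superfuse with saline containing 1.8 mM calcium, obtain a seal, and wash in 1 µM ionomycin. Anchor the segment well, because it may contract. Once several minutes of recording show consistent activity, deliver endothelin for a similar period. Put the same ionomycin and calcium in the puffer so that delivery does not wash them away. Do not switch to calcium-free saline to stop movement, since the signal from receptor to channel may itself depend on calcium.

Divide the mean number of open channels during endothelin by the mean during ionomycin alone, and subtract the result from one. Matched vehicle puffs will expose rundown and mechanical artifacts, while changes in opening amplitude will flag voltage shifts.

This adapts limited evidence from isolated cells, so image your segments to make sure endothelin adds no further calcium. A decrease would establish that inhibition can occur, without showing how large it normally is.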